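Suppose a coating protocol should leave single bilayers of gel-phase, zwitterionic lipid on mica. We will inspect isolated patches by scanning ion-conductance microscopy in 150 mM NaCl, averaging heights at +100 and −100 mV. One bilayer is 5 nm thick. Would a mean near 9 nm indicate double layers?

This measurement compares surfaces that differ in more than elevation. Any extra difference that influences a score can be mistaken for the intended one. Among fungus-infected Arabidopsis, for instance, the least stunted families can carry the most fungus, probably because developmental speed affects both traits.

Here the extra difference is charge. The pipette stops farther from neutral lipid than from negative mica, so a single bilayer can average nearly 9 nm, and a sound protocol could be rejected.

Opposite biases do not cancel this error, since the stopping distance is greatest near zero charge and shrinks with either sign. Their difference gives a nearly linear measure of charge contrast. To count layers, use atomic force microscopy at about 100 pN, or simulate both stopping distances and subtract the lipid's excess.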